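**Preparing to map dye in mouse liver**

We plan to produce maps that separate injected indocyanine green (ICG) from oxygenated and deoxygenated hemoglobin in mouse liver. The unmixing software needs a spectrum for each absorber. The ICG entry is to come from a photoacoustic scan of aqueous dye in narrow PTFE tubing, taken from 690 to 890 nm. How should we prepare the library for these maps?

1. Record cuvette spectra, A, and inspect the tube's cross-section. In narrow PTFE, ICG forms a ring, with bands more equal and about 20 nm redder than in a cuvette.
2. Scan copper and nickel sulfate alongside in identical tubes to test the scanner.
3. Multiply each background-subtracted signal, S, by A_copper/S_copper at each wavelength. This forces copper to match, so judge by nickel.
4. If nickel matches its cuvette spectrum and ICG doesn't, the discrepancy belongs to that sample. Keep the calibration, and exclude the tube curve from the liver library.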